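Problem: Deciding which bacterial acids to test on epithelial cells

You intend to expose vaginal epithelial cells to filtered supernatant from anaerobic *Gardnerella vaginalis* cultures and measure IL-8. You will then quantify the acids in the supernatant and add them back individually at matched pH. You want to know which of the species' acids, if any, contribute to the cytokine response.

The usual approach is to make supernatant from the type strain, ATCC 14018, but this drops formate from the candidate list before any cells are exposed. That strain puts no detectable formate into anaerobic broth. UPII 315-A and isolates of several other *Gardnerella* species do secrete it, so the omission would reflect your choice of strain.

Check: Set up three cultures of your stock and three of UPII 315-A in the medium you will use for supernatants. Incubate anaerobically at 37°C for 48 h, read OD600, and measure formate and your other candidate acids. Subtract readings from uninoculated medium. If either strain grows poorly or UPII 315-A gives no formate, correct the conditions and repeat.

Fix: Keep your stock if it secretes formate, and otherwise try UPII 315-A first. Supplementing ATCC 14018 with pyruvate does not restore secretion. Retain the add-back experiment, because strains can differ in many things besides one acid.

Prepare the supernatants from a verified producer, and include formate among the add-backs at the concentration you measure.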